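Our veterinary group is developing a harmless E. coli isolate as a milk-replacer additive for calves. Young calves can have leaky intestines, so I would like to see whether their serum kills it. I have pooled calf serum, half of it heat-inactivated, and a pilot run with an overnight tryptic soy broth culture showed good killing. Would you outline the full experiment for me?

The most important addition is a second growth medium. Rich broth can make E. coli look serum-sensitive even though it multiplies in serum after growth in minimal medium.

Wash your starter and dilute it 1:100 into both rich broth and M9 salts with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. Add only supplements that the isolate requires. Adding bile to broth is not a dependable substitute. Grow sensitive and resistant controls in both media too.

After 16–24 hours at 37°C, with growth phases matched, wash twice and dilute to about 10⁶ CFU/mL in PBS with calcium and magnesium. Immediately add one volume to nine volumes of each serum, and plate at zero, one and three hours. Repeat on separate days. Divide each count by its starting count, and judge safety on the highest ratio in normal serum.

The evidence that gut cells resemble minimal-medium cultures comes from a few strains in mice, so it may not hold in calves. If you can obtain feces from animals carrying only your isolate, wash out the bacteria and test them uncultured.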